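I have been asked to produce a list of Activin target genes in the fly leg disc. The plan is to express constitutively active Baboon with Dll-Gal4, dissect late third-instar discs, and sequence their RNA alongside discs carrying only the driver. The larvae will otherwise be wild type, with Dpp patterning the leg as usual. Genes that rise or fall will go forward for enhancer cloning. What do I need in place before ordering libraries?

The driver's domain overlaps the dorsal stripe where Dpp keeps phospho-Mad high. In the larval wing pouch, activated Baboon wipes out the phospho-Mad gradient, presumably by drawing the shared type II receptor Punt away from BMP complexes. Should the leg respond similarly, my list would mix Activin targets with genes that had merely lost Dpp input, and those two sets of libraries could not separate them.

The essential job is therefore a stain. I will process driver-only, activated Baboon and Thickveins knockdown discs together and image them at identical settings. For each disc, I will divide background-subtracted phospho-Mad in the dorsal stripe inside the domain by that in the stripe outside it. The knockdown shows what BMP loss looks like. If Baboon pushes the ratio below the driver-only value, I must treat it as a BMP inhibitor too.

Whether Baboon can also phosphorylate Mad here needs its own crosses, since its preferred substrate, dSmad2, restricts that activity. I will knock down dSmad2 with and without the transgene and look for domain-wide staining unique to the combination. Then I will add Thickveins knockdown to see whether that staining survives without the BMP receptor.

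Those crosses will not explain a loss. For that I can co-express Punt, with Punt alone as a control. Extra Punt might just help Baboon phosphorylate Mad, so I will call the loss titration only if the restored signal requires Thickveins.

Any gene I want to call a normal Activin target also needs checking in baboon mutants. Endogenous Baboon does not detectably suppress phospho-Mad even in the wing disc, so the transgene can mislead about the receptor's ordinary job.

The library order waits for the stain. If the ratio falls, I will sequence Thickveins knockdown discs as a third group and hold back from cloning any gene that moves the same way in both.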